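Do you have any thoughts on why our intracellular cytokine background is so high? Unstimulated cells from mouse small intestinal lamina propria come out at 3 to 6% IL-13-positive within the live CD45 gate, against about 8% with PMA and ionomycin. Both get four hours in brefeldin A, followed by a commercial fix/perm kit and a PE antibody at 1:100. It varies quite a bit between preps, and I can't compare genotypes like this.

My best bet is eosinophils. They are abundant in small intestinal lamina propria, vary between preps, are autofluorescent, and bind antibodies nonspecifically through their cationic granules once permeabilised. Backgate the unstimulated IL-13-positive events in your existing files. If they have high side scatter or lie on a diagonal against an empty channel, that is very likely your answer.

Next time, add Siglec-F and CD11b before fixation and exclude positive cells, which also removes most autofluorescent macrophages. Measure IL-13 within CD4 T cells and ILC2s (lineage-negative, CD90-positive, KLRG1-positive) separately, with counts. A percentage of total CD45 will shift with cell composition, even if cytokine production is identical between genotypes.

The next suspect is excess antibody or sticky, damaged cells. Titrate from 1:100 to 1:800, choosing the best separation between stimulated and unstimulated lymphocytes. Use Fc block, add 2% rat serum to the perm buffer, and wash twice in that buffer afterwards. Heparin at about 100 U/mL before and during intracellular staining can reduce granule binding. Make sure your viability dye is fixable and goes on after the culture, and keep digestion times identical.

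Some signal may also be real, because gut ILC2s make IL-13 without restimulation, particularly in mice carrying Tritrichomonas or helminths. They would appear as a small, low-scatter population, and are unlikely to explain the whole 3 to 6%.

To separate these, split one prep into your usual stain, a stain without anti-IL-13, a matched PE isotype, and cells preincubated with excess unlabelled antibody of the same clone. Signal without the antibody is autofluorescence, additional signal with the isotype is sticking, and signal competed away by the unlabelled clone is probably real.

For the comparison, process cohoused littermates of both genotypes together, each with its own unstimulated control. If background persists, try APC, or sort the lymphocytes and measure secreted IL-13 by ELISA.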